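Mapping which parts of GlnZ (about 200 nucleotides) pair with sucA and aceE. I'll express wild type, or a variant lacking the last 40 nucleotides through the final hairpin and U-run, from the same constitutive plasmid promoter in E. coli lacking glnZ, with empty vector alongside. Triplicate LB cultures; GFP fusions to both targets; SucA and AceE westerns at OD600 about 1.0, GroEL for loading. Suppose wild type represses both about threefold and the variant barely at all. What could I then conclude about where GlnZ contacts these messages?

The final hairpin and U-run form the intrinsic terminator, which also protects the 3′ end from exonucleases and binds Hfq. Without them, the variant will probably read through into vector sequence, load Hfq poorly and decay quickly. Repression of both targets would then fail even with every pairing nucleotide intact, so this result would not locate either contact. The shared promoter only matches transcription initiation, and GroEL says nothing about GlnZ abundance.

Instead, keep the native terminator and make short internal deletions or substitutions in predicted pairing regions. Confirm size and abundance by northern blot, then establish each contact by restoring repression with compensatory mutations in the corresponding GFP fusion.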